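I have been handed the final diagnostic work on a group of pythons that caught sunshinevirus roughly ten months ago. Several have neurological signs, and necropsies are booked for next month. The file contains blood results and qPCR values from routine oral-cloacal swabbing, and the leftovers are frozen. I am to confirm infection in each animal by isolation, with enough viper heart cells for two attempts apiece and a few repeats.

My first thought is brain, given the signs. But signs tell me where the damage is, and I need infectious virus. This late, brain and lung can look convincingly diseased and still grow nothing. Immune-mediated injury might explain that in the brain, although the idea is untested.

The freezer is my real advantage. Shedding persists but fluctuates, so I can pick each snake's best day. I will sort its swabs by qPCR load across all dates, since loads tend to fall after about seven months, and culture the top one. I will vortex it, clarify it and filter it at 0.45 µm, with antibacterial and antifungal agents in the medium to handle the remaining contamination.

The second attempt goes to liver and kidney, pooled, homogenised and clarified. Brain and lung go into fixative.

I will passage weekly, watch for syncytia and test supernatants by qPCR, alongside samples from uninfected snakes. If both attempts fail, I will thaw another strong swab. A swab isolate lets me report infectious shedding on its collection date, but says nothing about virus inside lesions.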